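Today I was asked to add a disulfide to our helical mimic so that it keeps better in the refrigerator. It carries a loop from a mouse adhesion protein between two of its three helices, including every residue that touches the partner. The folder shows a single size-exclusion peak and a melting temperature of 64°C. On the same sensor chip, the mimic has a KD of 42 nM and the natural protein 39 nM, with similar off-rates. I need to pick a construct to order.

Do I need a spread of crosslink positions to look for better binding? That pays when a bundle is folded but seldom holds its motif in the binding geometry. Since apparent KD is roughly intrinsic KD divided by the binding-competent fraction, a small fraction leaves plenty to recover, and even a bond at the far ends of the helices can give over tenfold. The sign would be a mimic that binds much more weakly than a natural protein making the same contacts.

Our graft includes all the contacts, so the unmodified natural protein is the right benchmark. The values of 42 and 39 nM are effectively equal. There is no gap to blame on misplaced helices, and I can treat this as an ordinary stabilization job.

I'll order the interhelical pair with the best geometry, with Cβ atoms about 3.5–4.5 Å apart and χ3 near ±90°, leaving the loop and its supporting residues alone. Then I'll confirm an oxidized monomer, test storage stability, and run the usual binding check beside the parent.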